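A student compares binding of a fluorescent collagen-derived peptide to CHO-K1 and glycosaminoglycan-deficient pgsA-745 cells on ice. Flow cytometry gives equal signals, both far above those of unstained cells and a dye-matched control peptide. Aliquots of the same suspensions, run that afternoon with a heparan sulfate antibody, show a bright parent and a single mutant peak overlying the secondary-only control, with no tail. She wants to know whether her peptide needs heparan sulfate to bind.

**When can equal binding to these lines mislead?**

It misleads when heparan sulfate producers have accumulated in the mutant culture, which can happen even at low passage. A fraction f binding like the parent shrinks the mean difference to (1 − f) times its true size.

**Does that apply here?**

No. The very suspensions she assayed showed a uniformly negative mutant and a positive parent, so subcloning is unnecessary.

**What should she conclude?**

With background excluded, the ordinary reading holds. Her result supports binding that is independent of heparan sulfate under these conditions.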